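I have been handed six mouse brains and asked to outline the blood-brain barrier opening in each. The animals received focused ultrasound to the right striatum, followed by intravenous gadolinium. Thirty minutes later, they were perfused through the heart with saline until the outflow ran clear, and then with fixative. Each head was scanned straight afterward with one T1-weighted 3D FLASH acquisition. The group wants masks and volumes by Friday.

My first question is what else could be bright. In a living animal, gadolinium keeps circulating, and vessels on FLASH can pass for leakage. MPRAGE has the further drawback that its tissue contrast can conceal weak enhancement. For a single scan under those conditions, I would consider T1-SPACE, a variable-flip-angle turbo spin echo that suppresses moving blood. Reports of its benefit vary among labs, so I would check it against gradient echo first.

These mice, however, were flushed before imaging. The blood and its gadolinium are gone, and there is no flow to suppress. The FLASH images suit the job, and I will segment them in the ordinary way.

1. I will look through each volume for air bubbles, damage and uneven coil sensitivity, correcting the shading where necessary.
2. I will register each brain to an atlas and mark a reference region in the left striatum.
3. I will set one rule for all six, starting with the reference mean plus three standard deviations of the reference intensities.
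4. I will apply that threshold along the full ultrasound path and retain separate patches, since an opening need not be continuous.
5. I will review the masks in three planes, remove ventricles and surface artifacts, and confirm that the same rule selects almost nothing on the left.
6. I will multiply the voxel count by the voxel volume, then repeat with slightly higher and lower thresholds to see how stable the answer is.

Gadolinium can diffuse or wash out after death, so I will confirm from the log that handling times were similar. My report will call these ex vivo enhancing volumes, because one weighted image cannot give permeability or concentration. I have no reason to request another sequence and can begin today.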